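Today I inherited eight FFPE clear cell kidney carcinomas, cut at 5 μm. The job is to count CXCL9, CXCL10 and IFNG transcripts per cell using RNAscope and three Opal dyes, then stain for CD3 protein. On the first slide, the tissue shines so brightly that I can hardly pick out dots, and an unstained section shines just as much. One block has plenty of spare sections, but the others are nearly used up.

The unstained section tells me this is autofluorescence, so I need an alkaline peroxide photobleach. The decision that matters most is when to do it.

My instinct is to get it over with during pretreatment. But bleaching before hybridization impairs staining, probably because alkali damages the RNA before probes can bind. I would risk calling cells with little IFNG negative. Bleaching the finished slide could destroy the dyes. That leaves the gap after AMP3, when the amplification trees are built and sturdy enough to give countable dots, and no HRP or fluorophore has been applied.

My bench order will be as follows.

1. I will pretreat normally, including retrieval and protease. The kit's peroxide block is a separate step and stays put.
2. I will hybridize the probes and run AMP1, AMP2 and AMP3 with their washes.
3. After a quick PBS rinse, I will lay the slides flat in a clear dish of fresh 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS, on a white lightbox for 30 minutes.
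4. I will rinse thoroughly in sterile deionized water and then wash buffer, because carryover could impair HRP.
5. I will take each channel through its HRP reagent, Opal dye and HRP blocker.
6. I will stain for CD3, counterstain and mount.

The evidence for this order is limited and qualitative, and I cannot assume it is lossless. The plentiful block therefore goes first, with PPIB and dapB on adjacent sections, bleached and unbleached, all imaged at identical settings. I want lower background, steady PPIB dots per cell and essentially empty dapB. If counts drop, I will shorten the bleach and keep its position. Any block whose dots are already clear can skip it.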